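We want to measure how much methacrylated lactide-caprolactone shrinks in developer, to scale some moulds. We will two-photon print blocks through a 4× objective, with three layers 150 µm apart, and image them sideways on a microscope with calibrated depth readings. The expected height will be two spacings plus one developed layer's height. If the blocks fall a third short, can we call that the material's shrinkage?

A distorted depth scale is the first thing one would suspect, but your calibration deals with it. The weak point is the expected value, which adds up parts as though their junctions were sound. Parts that meet only through lightly cured borders probably contract or detach there when washed, so the total can fall short for reasons of construction.

Your missing third would thus include damage caused by the slicing, and moulds scaled from it could be badly wrong. In this system, stacks tolerate only about a fifth of the spacing that one layer suggests, and neither a stronger beam nor a slower scan repairs that.

First print blocks of the moulds' height at spacings from 10 to 100 µm, in 10 µm steps, and develop them. Select the widest that reliably leaves them whole and near design height, probably close to 30 µm, and scan faster if time matters. Then measure shrinkage at those settings, by imaging the same blocks before and after development.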